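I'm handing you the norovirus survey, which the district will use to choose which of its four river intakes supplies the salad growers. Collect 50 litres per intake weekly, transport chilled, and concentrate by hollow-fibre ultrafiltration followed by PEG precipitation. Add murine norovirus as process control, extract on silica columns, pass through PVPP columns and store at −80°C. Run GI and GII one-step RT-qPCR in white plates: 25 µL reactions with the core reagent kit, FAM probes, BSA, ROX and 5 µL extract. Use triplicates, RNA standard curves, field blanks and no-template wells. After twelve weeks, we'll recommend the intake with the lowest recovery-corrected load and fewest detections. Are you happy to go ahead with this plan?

The district will act on a ranking, so we need to know whether equally contaminated intakes would give equal numbers. Contamination during handling is covered by the field blanks and no-template wells. Chilled transport, freezing and plate chemistry are shared, and are unlikely to favor one site much. The water itself, however, differs in silt and organic matter.

Let's follow the virus through. It can stick to particles, remain on fouled fibres or fail to come back from the PEG pellet. Those losses can be large and depend on the water. As written, murine norovirus goes in after concentration, so it sees none of them. If two intakes carried equal loads but concentration recovered, say, 30% at one and 3% at the other, our corrected figures would still differ tenfold. The harder water would also give fewer detections, so both criteria would favor the same wrong answer. Twelve weeks of sampling would not average that away.

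Then we have inhibition. Humic material concentrates with the virus and can impair reverse transcription, amplification and fluorescence, while our standards sit in clean buffer. PVPP and BSA help, but do not show that the problem is gone. ROX cannot correct enzyme inhibition, and the murine assay may be affected differently from GI and GII. Nor can any recovery factor rescue a non-detect.

I would make two changes before starting. First, we add the murine norovirus to each raw 50-litre sample before ultrafiltration, and treat samples below a preset minimum recovery as inconclusive instead of negative. Second, we spike known GI and GII RNA into separate wells of each extract, compare with the same spike in water, and dilute and rerun inhibited extracts, allowing for the poorer detection limit. I am confident the late spike leaves a real risk of recommending a dirtier intake, though its size depends on how much these waters differ.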